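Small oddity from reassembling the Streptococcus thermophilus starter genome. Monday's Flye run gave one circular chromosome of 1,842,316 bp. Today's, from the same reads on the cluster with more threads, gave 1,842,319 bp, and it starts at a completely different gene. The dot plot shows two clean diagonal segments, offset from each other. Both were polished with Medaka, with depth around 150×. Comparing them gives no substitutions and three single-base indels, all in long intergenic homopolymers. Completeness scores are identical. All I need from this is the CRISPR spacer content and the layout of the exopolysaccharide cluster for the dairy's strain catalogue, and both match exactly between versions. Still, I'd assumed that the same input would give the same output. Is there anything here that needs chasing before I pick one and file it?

No, nothing needs chasing, and either version is fine to file.

Flye isn't strictly deterministic when it uses multiple threads, so the same reads can give slightly different drafts. A circular chromosome also has to be cut somewhere to be written as a linear sequence, and the two runs chose different places. That explains both the new starting gene and the two offset diagonals.

The three single-base indels account for the 3 bp length difference. Long homopolymers are where nanopore consensus is least certain, so small changes in the draft can tip Medaka either way. Yours are intergenic, and they affect neither the spacers nor the exopolysaccharide cluster.

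I'd keep whichever run has the more complete log, and record the Flye and Medaka versions, model, command and thread count with it. For a consistent catalogue, rotate it to start at dnaA with Dnaapler before annotating, so that coordinates are easier to compare between strains. If you ever need repeatable reruns, Flye's --deterministic option is intended for that, at some cost in speed.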